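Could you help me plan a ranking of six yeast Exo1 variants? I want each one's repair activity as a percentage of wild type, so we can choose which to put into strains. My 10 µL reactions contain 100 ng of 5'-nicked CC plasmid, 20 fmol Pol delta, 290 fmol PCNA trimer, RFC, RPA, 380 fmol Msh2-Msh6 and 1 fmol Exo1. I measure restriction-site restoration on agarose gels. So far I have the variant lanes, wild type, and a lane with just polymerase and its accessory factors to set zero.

Set zero with a reaction containing Msh2-Msh6 but no Exo1 before you rank anything. Your present zero measures Pol delta displacing the nicked strand past the mispair. Msh2-Msh6 nearly abolishes that reaction at a slight molar excess over PCNA, through a PCNA interaction that does not require mispair binding. Subtracting it would make weak variants look dead or even negative.

1. Calculate the ratio of Msh2-Msh6 to PCNA trimer. Yours is 380/290, or about 1.3, where suppression should be nearly complete. Confirm this with a short titration, since protein preparations differ.

2. On one gel, run the core of Pol delta, PCNA, RFC and RPA alone, with Msh2-Msh6, with wild-type Exo1, and with both. Expect core product to vanish almost entirely with Msh2-Msh6 and mature product to appear when Exo1 joins it. You need not lower Pol delta.

3. Verify the nearly empty lane by raising PCNA above Msh2-Msh6 in a separate tube. Product should return.

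4. Score total cut DNA and mature product separately. Displacement gives one normal fragment and one slowed by a flap, whereas mature repair gives both expected sizes.

5. Run every variant with the same master mix, at a dose and time where wild-type yield is still rising. Using mature product, calculate percent activity = 100 × (variant − reference)/(wild type − reference), where the reference is Msh2-Msh6 without nuclease.

6. Repeat independently and choose variants whose differences exceed the scatter between runs.

An inactive variant should resemble the nearly empty reference, so a yield below the polymerase-only lane is no evidence that it poisons the reaction. A variant that merely matches the polymerase-only yield may have substantial activity if its fragments are mature. Treat the ranking as a guide for strain construction, because these protein ratios are not established for living cells.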